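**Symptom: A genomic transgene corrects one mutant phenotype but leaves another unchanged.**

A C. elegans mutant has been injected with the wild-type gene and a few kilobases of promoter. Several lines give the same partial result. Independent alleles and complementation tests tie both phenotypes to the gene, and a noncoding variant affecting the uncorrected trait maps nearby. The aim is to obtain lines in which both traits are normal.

The usual first move is to try one fosmid covering the gene and the variant. This can fail because mapping overlooks invariant regulatory elements, which may lie far away in either direction. Instead, co-inject overlapping fosmids providing roughly 25–40 kb on both flanks, at about 10 ng/µL each with a marker. Score each trait in at least three lines against single-fosmid and marker-only controls. If only the combination rescues, trim inward from each end. These lengths derive from one locus, so use the trimming to learn what yours requires.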